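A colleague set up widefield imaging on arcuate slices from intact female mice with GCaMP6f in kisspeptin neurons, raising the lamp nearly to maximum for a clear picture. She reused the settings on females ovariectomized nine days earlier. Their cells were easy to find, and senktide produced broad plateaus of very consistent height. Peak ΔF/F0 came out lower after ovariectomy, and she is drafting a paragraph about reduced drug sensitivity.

The plateaus may mark the camera's ceiling, so the conclusion should wait. These neurons can be several times brighter at rest after gonadectomy, despite a constitutive promoter, apparently unchanged indicator protein and no rise in event frequency. They also tend to respond more strongly to senktide. Light chosen for intact tissue can therefore cut off their peaks. She should look for raw pixels stuck at the maximum value. Clipped amplitudes cannot be recovered, and those experiments need repeating as follows.

First, and most importantly, she should try the strongest senktide application in both groups before choosing settings. Simply dimming everything could bury the intact signals in noise. The evidence is limited and firmer on direction than size, so her own pilot must guide the choice.

Second, she should capture every slice at a common, nonsaturating setting. Background-subtracted, event-free fluorescence then provides the resting comparison, with cells nested within slices and animals.

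Third, if events cannot be recorded well at one setting, she should retain the same exposure and gain and adjust the lamp to align baseline histograms. A sensible starting point puts the 90th percentile of intensity under about 30% of the camera's range. She should then verify unsaturated peaks, comparable baselines and similar bleaching.

Fourth, she should log settings and measure delivered power. Calculating (fluorescence − camera offset)/(power × exposure) approximates the brightness difference that matching hides.

Fifth, she should compute ΔF/F0 = (F − F0)/F0 and tie detection thresholds to each cell's noise. Even without clipping, higher resting fluorescence, F0, makes the same rise look smaller, so a lower ratio does not establish reduced sensitivity.

Finally, explaining the brightness takes separate work. An expression claim requires a protein measurement, and a resting calcium claim requires calibrated ratiometric or lifetime imaging.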